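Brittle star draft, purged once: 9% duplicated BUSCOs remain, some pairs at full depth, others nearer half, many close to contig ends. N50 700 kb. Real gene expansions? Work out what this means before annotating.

My best bet is that much of the 9% is leftover haplotype duplication, with some real duplicates mixed in. Half depth near contig ends suggests the assembler kept both alleles where contigs overlap, which is common in heterozygous echinoderms. I can't claim expansions yet.

1. I'll map the reads back, find the main diploid depth peak, and record each duplicate's depth and distance from a contig end. I'll exclude secondary alignments but keep low mapping qualities, since filtering those makes similar copies look underrepresented.

2. Next I'll align each pair with 20 to 50 kb of flanking sequence using minimap2 (asm20). Two half-depth copies with matching introns and neighbouring genes are probably alleles. A match running off both contig ends indicates an overlap to trim, while a small contig contained in a larger one is a haplotig to remove.

3. Full-depth pairs with different flanks, or tandem copies spanned by long reads, are probably real and should stay. For full-depth pairs at contig ends, I'll check that repeats aren't inflating the depth.

4. If alleles dominate, I'll rerun purge_dups on the original assembly with manual cutoffs, placing the middle one in the valley between the half-depth and full-depth peaks. The -e option in get_seqs restricts trimming to contig ends, which suits this pattern. If divergent alleles escape detection, I'll loosen the self-alignment from asm5 to asm20.

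5. Then I'll compare BUSCO, Merqury spectra and assembly size with the k-mer estimate. Duplication and half-depth sequence should fall together. If completeness drops by more than about a percentage point, I'll inspect what was removed and restore unique sequence.

If purging stalls, I'll try Purge Haplotigs or curate the pairs by hand, since 9% of the metazoan set is only about 85 genes. If allelic breaks remain widespread and we have long Nanopore reads deep enough to assemble at half coverage, I could discard the reads assigned to haplotigs and reassemble with fewer graph forks, repeating until none are flagged. That may not help in a brittle star, so I'd keep the best round only if it beats the purged draft on contiguity and duplication without losing completeness.

An N50 of 700 kb is fine for annotation, so I'll then freeze the assembly, flag unresolved pairs, and require depth and flanking evidence for any expansion I report.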